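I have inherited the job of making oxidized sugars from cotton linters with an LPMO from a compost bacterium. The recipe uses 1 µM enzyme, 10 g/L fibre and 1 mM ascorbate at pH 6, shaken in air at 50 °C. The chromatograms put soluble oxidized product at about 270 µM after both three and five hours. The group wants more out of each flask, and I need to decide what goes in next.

Each cleavage costs about one ascorbate, so this product accounts for only about a quarter of what went in. Side reactions and oxidized sites on the fibres took some more, but usable reductant may well remain. The enzyme can fail first, even far below its melting temperature, probably by oxidizing itself.

My instinct was to replace both enzyme and ascorbate. That could yield less than enzyme alone, probably because surplus ascorbate generates peroxide that damages the new protein. I don't know how sensitive this enzyme is, so I should check.

I'll divide one stalled flask five ways: fresh copper-loaded enzyme, ascorbate, both, linters plus ascorbate, and no addition, using the starting doses. After about 20 hours I'll filter, digest the filtrates with endoglucanase and quantify oxidized dimers and trimers, correcting for dilution.

If enzyme alone gains over the control and the enzyme-free portions don't, the flasks need new enzyme. They get ascorbate too only if the pair does better. I'll retest before another round, since the reductant must eventually run out.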